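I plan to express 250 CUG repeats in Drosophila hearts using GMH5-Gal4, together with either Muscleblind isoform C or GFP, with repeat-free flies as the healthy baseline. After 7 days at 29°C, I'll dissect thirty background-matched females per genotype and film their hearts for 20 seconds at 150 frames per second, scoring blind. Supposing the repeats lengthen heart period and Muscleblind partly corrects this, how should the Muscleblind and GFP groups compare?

Heart period is the time from one beat to the next, so correcting a lengthened period means shortening it. CUG repeats sequester Muscleblind, and supplying isoform C replaces some of that lost activity. Could GFP itself distort the comparison? It would have to shift heart period appreciably, which is unlikely for a generally well-tolerated reporter over seven days. It also gives the control a second UAS transgene, matching the demand on Gal4 in the rescue group, so it is an appropriate comparator.

The Muscleblind flies should therefore have a shorter mean heart period, and a faster heart rate, than the GFP flies, while their period remains longer than that of repeat-free flies.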